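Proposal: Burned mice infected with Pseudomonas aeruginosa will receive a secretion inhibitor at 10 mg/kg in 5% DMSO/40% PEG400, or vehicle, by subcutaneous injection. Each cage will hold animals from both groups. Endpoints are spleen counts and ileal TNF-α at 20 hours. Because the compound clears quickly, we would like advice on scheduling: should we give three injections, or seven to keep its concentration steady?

Review: Cage effects are the usual objection to such studies, but mixing the groups within cages answers it.

My concern is that raising the dose frequency also intensifies whatever is done to the controls. A comparator that improves the outcome consumes the range in which a treatment could show its worth, and more of it may consume more. Virologists encounter this with coated steel: during prolonged wet contact, the bare metal can remove so much recoverable virus that an effective coating scores nothing against it.

Here each extra injection delivers more of an active solvent. PEG400 inhibits P. aeruginosa at about 35%, below your formulation strength, and even 5% DMSO slows it. Given frequently, the mixture can lower spleen counts and intestinal inflammation from a site remote from the infection. Seven doses could thus improve drug exposure while concealing the benefit. Three may interfere less, but that cannot be assumed.

Settle the vehicle before the schedule, and rank inactivity above solubility, since a matched control cannot give back an effect that has been masked. Dissolve hydroxypropyl-β-cyclodextrin in sterile water at 10–20% w/v and add dry compound, to 2 mg/mL for a dosing volume of 5 mL/kg. Check pH and tonicity, filter, and assay the concentration. Test the vehicle in growth curves, then pilot seven injections against saline in infected mice. If both endpoints shift little relative to the expected drug effect, schedule by clearance and retain both controls.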